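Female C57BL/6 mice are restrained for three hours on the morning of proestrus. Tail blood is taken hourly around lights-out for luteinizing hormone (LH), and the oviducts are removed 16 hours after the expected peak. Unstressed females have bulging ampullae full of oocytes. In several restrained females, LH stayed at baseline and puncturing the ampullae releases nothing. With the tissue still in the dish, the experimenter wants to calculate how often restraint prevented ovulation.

Open both oviducts from end to end with fine needles, and write down how many oocytes you find and where, before calculating anything.

**1. How could a female with these findings have ovulated?**

She could have released oocytes ahead of schedule, giving them time to travel beyond the ampulla. Baseline evening LH does not exclude this. Counting her as a failure would exaggerate blockade.

**2. Which animals belong in the numerator?**

Include only those with two undamaged oviducts that are empty throughout, and divide by all scorable restrained females. Call this the fraction with no ovulation detected by collection, since delayed ovulation remains possible. List females with oocytes further down as apparently early, and report unscorable animals separately.

**3. Could a standard correction replace the extra dissection?**

No. The evidence is limited, and the frequency is uneven. Something like a tenth of mice without a detected surge may have oocytes further down, but a given cohort could have none or many. Only searching your own animals tells you how much the estimate changes.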